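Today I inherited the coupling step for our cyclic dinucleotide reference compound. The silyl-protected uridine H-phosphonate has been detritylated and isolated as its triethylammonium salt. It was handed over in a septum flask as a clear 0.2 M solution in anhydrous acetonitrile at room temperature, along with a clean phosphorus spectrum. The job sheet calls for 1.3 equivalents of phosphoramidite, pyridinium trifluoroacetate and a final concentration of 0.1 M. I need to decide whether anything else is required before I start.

I know that salts of this kind can couple badly when they sit undissolved in acetonitrile. Changing the activator does not cure that, and my default would be to treat with dichloroacetic acid and then pyridine, even with no trityl group present, to help the material dissolve.

This batch, however, is already fully dissolved in the reaction solvent at twice the final concentration. There is no solubility problem for the treatment to solve, so I will follow the job sheet. I do need the pyridinium trifluoroacetate, since this isolated salt brings no pyridinium dichloroacetate with it to activate the amidite.

I will add the activator and 1.3 equivalents of amidite in dry acetonitrile, ending at 0.1 M, and stir at room temperature. After about 10 minutes I will take the routine phosphorus spectrum, looking for the new triester around 140 ppm and the H-phosphonate still around 0–6 ppm. Once coupling is confirmed, I will oxidize for 30 minutes with 3 equivalents of tert-butyl hydroperoxide and move on to the quench, detritylation and cyclization.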